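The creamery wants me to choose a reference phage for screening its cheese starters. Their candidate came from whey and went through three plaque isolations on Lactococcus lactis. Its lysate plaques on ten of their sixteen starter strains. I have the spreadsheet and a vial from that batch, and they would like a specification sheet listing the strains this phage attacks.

Those ten strains describe the vial's contents, which could include two unrelated phages despite three isolations. Before signing, I need a de novo assembly from this batch, with every well-covered contig examined, plus electron microscope measurements of many particles. If two types emerge, tail A / tail B should roughly equal tape measure gene length A / B, giving a tentative match when the tails differ beyond scatter. I will identify each starter's plaques by genome-specific PCR. Until then, the sheet will describe a lysate whose purity remains unverified.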